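Anyone staining rat brain for a vessel marker would assume that no stain means no vessel. But collagen IV staining often vanishes along segments tightly covered by astrocytes, possibly because antibodies cannot get through. An independent label, perfused through the vessels, is recommended to reveal what is being missed.

In general, a blank result speaks only for the material that the method can reach and recognise.

**Practice question**

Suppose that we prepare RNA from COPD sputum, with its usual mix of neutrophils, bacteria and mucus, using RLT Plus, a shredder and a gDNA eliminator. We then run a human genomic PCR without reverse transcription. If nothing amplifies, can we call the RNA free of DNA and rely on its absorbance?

Match the parts first.

| Brain | Sputum |
|---|---|
| Exposed vessel | Human DNA, readily released |
| Covered vessel | DNA within bacteria |
| Antibody | Lysis and DNA capture |
| Independent label | Universal bacterial PCR |

We cannot. The control examines only the easy fraction. Bacterial DNA persists in such preparations, probably because the bacteria never break, and human primers overlook it. We would underestimate contamination and overestimate RNA.

A better detector is only half the answer here, because the DNA must also go. Vortex about a million cells in lysis buffer for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads. Spin at 12,000 × g for 1 minute and put the supernatant through the eliminator, which avoids degrading the RNA with repeated DNase. Judge success by a blank universal bacterial PCR without reverse transcription, having first checked the polymerase without template.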